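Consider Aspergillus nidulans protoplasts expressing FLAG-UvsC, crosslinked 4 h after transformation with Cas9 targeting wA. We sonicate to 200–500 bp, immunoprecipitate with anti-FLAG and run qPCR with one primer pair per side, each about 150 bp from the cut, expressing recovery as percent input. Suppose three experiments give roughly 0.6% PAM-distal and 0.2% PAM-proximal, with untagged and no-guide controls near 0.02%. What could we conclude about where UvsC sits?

Percent input compares immunoprecipitated DNA with starting chromatin using the same primer pair, so each side of the break is measured against itself. We might wonder whether one pair simply amplifies better, but that advantage applies to both samples and largely cancels. What remains acts only over the cycles separating input from immunoprecipitate. Against a 1% input, for example, that gap is roughly one or two cycles, over which ordinary efficiency differences would shift the answer by around ten percent, far short of threefold. The similar control recoveries on both sides also argue against a substantial bias.

We can therefore conclude that UvsC is recruited to both sides of the wA break in a guide-dependent manner, at about 30 times background on the PAM-distal side and 10 times on the PAM-proximal side. At 4 h, averaged across the protoplasts, UvsC association is about threefold higher on the distal side. With 200–500 bp fragments, we are placing that preference within a few hundred base pairs of the cut.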